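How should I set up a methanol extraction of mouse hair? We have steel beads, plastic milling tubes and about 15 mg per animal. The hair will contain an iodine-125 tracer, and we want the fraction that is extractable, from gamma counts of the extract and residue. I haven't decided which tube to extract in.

Best answer: Grinding and soaking in one container can put some of the container into the extract. Beads scratch plastic, and methanol then removes contaminants that add peaks and suppress ionization in untargeted LC-MS. For that work, you would transfer the dry powder to a clean tube and weigh it first.

Your tubes may well leach too, but that matters only if the detector responds to the contaminants or is hindered by them. They contain no iodine-125, and traces of dissolved plastic won't block gamma rays. Mill dry, add methanol to the same tube, sonicate and centrifuge. Separate and count the extract and residue as usual, then divide the extract's counts by the total.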